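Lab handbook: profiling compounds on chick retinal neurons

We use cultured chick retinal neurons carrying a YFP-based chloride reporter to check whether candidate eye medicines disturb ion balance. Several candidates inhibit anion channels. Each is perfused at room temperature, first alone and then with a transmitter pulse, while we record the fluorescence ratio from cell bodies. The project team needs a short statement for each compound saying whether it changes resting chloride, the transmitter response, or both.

An anion channel inhibitor can increase cell chloride if it depolarizes the neuron while other entry routes remain open. Never write off a rise as acid quenching of YFP before completing steps 2 and 3.

1. **Let the compound's own effect settle.** Record in tetrodotoxin and matched vehicle, add the compound, and allow several minutes for a plateau. Log that shift and measure transmitter responses from it, so that the two effects stay distinct.
2. **Remove the inward gradient.** Repeat with gluconate replacing all but about 8 mM of bath chloride. Influx should largely vanish, whereas a surviving signal suggests pH or optical interference. Include a pH indicator, because the replacement can itself disturb pH.
3. **Measure voltage.** In current clamp, apply compound, transmitter and their combination. Passive chloride approaches [Cl]out × 10^(Vm/59), with Vm in millivolts. In a 140 mM bath, moving from −70 to −60 mV shifts that value from about 9 to 13 mM. If the transmitter still reaches its usual voltage, weaker excitation cannot explain a reduced response.
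4. **Establish the direction of flow.** Obtain resting and chloride reversal potentials with gramicidin patches, which preserve internal chloride. Passive entry needs Vm above reversal, a condition that embryonic neurons may not meet.
5. **Depolarize another way.** Give 20 mM potassium for one minute and look for a similar rise. A match is only supportive, since potassium also slows extrusion by KCC2.
6. **Report baseline, peak and recovery individually.** Impaired extrusion can also elevate the baseline and stall recovery while sparing the peak. Compare several reference inhibitors, including NPPB and DIOA, because none is selective.

The voltage explanation has little direct support, and effect sizes may differ in retinal cultures or intact retina. Test it by checking whether the rise disappears when voltage is held fixed.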